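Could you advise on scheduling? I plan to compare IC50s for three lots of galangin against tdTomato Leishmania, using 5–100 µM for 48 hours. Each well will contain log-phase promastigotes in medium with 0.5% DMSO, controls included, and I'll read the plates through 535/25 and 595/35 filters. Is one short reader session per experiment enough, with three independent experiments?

Solvent toxicity is the usual worry, but your DMSO is matched throughout, so it won't masquerade as a difference between lots. What caught my eye was a fluorescent compound in a fluorescence assay, since a treatment that shifts the background appears to shift the target. In gels of silk and tissue matrix, for instance, the crosslinking reagents dim the matrix's own glow and hide the signal from new bonds.

Galangin causes such trouble in infected macrophages, where compound probably retained by the cells mimics surviving parasites and forces you to count stained slides. Your wells, however, hold free promastigotes with no host cells, and fluorescence is usable for galangin under those conditions.

One session per experiment is enough. Put all three lots on each plate, subtract your normal blanks, express inhibition against vehicle, and compare the fitted IC50s across the three experiments.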